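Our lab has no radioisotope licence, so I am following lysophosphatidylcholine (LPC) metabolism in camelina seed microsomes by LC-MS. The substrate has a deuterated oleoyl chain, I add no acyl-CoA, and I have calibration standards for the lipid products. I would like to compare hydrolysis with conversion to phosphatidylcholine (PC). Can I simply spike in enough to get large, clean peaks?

**Best answer:** Measure the microsomes' native LPC first, and spike in that amount or slightly less. Whatever the detector, a big excess can make free fatty acid dominate where PC otherwise would. The threshold is unknown and the evidence slim, so also try 0.5, 2 and 5 times the pool.

Total the deuterated chains in PC and its probable product, diacylglycerol, counting doubly labelled molecules twice. Compare that total with deuterated free fatty acid. For absolute chain amounts, multiply each by (added + native LPC)/added LPC, assuming both pools react alike.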